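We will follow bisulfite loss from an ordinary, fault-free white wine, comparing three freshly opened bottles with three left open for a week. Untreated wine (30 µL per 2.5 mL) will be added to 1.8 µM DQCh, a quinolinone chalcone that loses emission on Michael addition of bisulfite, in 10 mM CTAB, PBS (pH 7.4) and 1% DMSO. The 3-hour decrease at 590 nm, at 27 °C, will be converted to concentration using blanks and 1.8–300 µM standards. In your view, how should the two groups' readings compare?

DQCh is a Michael acceptor and the wine goes in untreated, so the point to weigh is whether other nucleophiles could consume the probe. Glutathione, cysteine and hydrosulfide are the obvious candidates, and because they also oxidise in air, their loss could resemble bisulfite loss.

The amounts make that unlikely. The wine is diluted about 84-fold. A typical free sulfur dioxide level of roughly 20–40 mg/L gives about 4–7 µM in the cuvette, with some more released from weakly bound forms at pH 7.4. Wine thiols total roughly a few to a few tens of micromolar, giving only tenths of a micromolar after dilution. Hydrogen sulfide in a fault-free wine is around a microgram per litre, leaving nanomolar levels at most. These species would need to react far faster than sulfite to compete, and even then hydrosulfide could consume only a negligible fraction of the 1.8 µM probe. Tartrate, malate, sulfate and chloride are more abundant, but they are poor nucleophiles toward this acceptor and are essentially the same in both groups. Interference should not change the comparison.

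The freshly opened bottles should give the larger 3-hour decrease at 590 nm and therefore the higher calculated bisulfite concentration. During a week of air exposure, sulfite is consumed by the peroxide and quinones formed as phenolics oxidise, and some sulfur dioxide escapes. The open bottles should retain more fluorescence and read lower.

Expect fresh samples toward the low end of the calibration, at roughly several micromolar in the cuvette, and multiply by the dilution factor to obtain wine concentrations. The size of the loss will depend on temperature and exposed surface area. If an open bottle falls below the 1.8 µM standard, report it as below the calibrated range, equivalent to about 10 mg/L sulfur dioxide in the wine.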